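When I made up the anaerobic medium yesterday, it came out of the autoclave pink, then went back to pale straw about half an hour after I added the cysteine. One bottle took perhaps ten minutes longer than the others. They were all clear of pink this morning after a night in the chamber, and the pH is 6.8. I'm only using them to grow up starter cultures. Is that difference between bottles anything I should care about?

No, that difference is nothing to worry about, and I'd go ahead and use all the bottles, including the slow one.

Assuming the indicator is the usual resazurin, pink after autoclaving just means that the medium isn't yet reduced. Cysteine works fairly slowly, so half an hour to clear is normal. A little more dissolved oxygen, a larger headspace or a slightly cooler bottle would easily account for another ten minutes. What matters is that they all lost the pink and stayed that way overnight. Pale straw is the normal colour of a medium containing peptone or yeast extract, and pH 6.8 suits most gut anaerobes.

Just glance at each bottle before you inoculate it. If one has turned pink again while the others haven't, suspect its stopper or cap and use another. If several open or loosely capped bottles turn pink together, check the chamber's hydrogen level and catalyst. A faint blush that appears during inoculation and fades soon afterwards is only a trace of oxygen being mopped up.

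Keep any spare bottles tightly sealed and out of the light, and make the next batch the same way.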